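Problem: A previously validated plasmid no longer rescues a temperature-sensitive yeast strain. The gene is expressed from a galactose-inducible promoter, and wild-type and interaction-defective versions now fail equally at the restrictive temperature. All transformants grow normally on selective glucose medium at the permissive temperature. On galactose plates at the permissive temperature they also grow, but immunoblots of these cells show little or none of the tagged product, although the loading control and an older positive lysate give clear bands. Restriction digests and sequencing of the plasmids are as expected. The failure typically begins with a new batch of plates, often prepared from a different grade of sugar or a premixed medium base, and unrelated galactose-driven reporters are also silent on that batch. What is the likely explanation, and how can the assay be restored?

The likeliest explanation is glucose in the new plates, which represses the GAL promoter while still supporting growth. Lower grades of galactose can contain enough to do this, and many premixed bases already include dextrose. The silent unrelated reporters point to the medium, and the mutant's failure says nothing about the interaction until wild type rescues again.

1. Check the base label for glucose or dextrose, and confirm that galactose was actually added. Glucose test strips on the dissolved ingredients can reveal substantial contamination.
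2. Remake the plates with sugar-free yeast nitrogen base, dropout mix and 2% high-purity galactose (0.01% glucose or less). Filter sterilise a 20% stock and add it after autoclaving, since heating sugar with medium can degrade it.
3. Pregrow cells in selective 2% raffinose to relieve repression. Induce a sample with 2% galactose for three to four hours and confirm expression by immunoblot.
4. Spot wild type, mutant and empty vector at both temperatures, with a GAL reporter on old and new media. Allowing a few hours of induction before the temperature shift helps protein accumulate.

To identify the culprit, swap the sugar and base separately in small reporter cultures. If induction remains poor in clean medium, retransform a fresh isolate of the strain, or move the genes to their native promoter.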